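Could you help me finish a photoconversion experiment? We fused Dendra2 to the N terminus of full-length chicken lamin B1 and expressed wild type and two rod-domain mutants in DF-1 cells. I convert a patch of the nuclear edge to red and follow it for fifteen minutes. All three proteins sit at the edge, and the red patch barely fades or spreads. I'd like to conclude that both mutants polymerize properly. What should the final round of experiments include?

Above all, it should include versions that cannot be farnesylated. A stationary red patch shows that something holds the protein, and lamin B1's lipid anchor may do so even when polymerization is poor. The same anchor could explain the edge staining. Masking has only narrow support, from fly lamin, so treat it as a possibility that this plan tests.

First, mutate the CaaX cysteine to serine in all three plasmids. Run the six constructs together, with free Dendra2 to show unrestricted movement.

Second, stay in DF-1 cells and select similar expression levels. Expect a fainter rim from all the unanchored proteins, which is why unanchored wild type must be their reference.

Third, classify around 200 cells for each construct after 24 hours and again after 48. A cell is nuclear or cytoplasmic when that compartment holds at least 75% of the fluorescence. The rest are mixed.

Fourth, convert spots at the rim, in the nucleoplasm and in the cytoplasm, comparing only matching locations. Correct for imaging-induced fading and follow the loss of red signal. For conventional mobility values, bleach a circle of radius w and calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach). Estimate diffusion as w²/(4t), where t is the recovery half-time.

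Fifth, examine assembly away from membranes. Hold each purified lamin at 0.1 mg/ml in physiological buffer for one hour, centrifuge for 20 minutes at 12,000 g, and measure what stays soluble. Include wild type and an established nonpolymerizing mutant. A pellet does not prove that filaments formed.

If a mutant disperses faster than its control or collects in the cytoplasm only when unanchored, the lipid was probably covering a defect. Cytoplasmic signal won't distinguish failed import from failed retention. If everything matches, your conclusion is much stronger, although native lamins could still be helping in cells.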